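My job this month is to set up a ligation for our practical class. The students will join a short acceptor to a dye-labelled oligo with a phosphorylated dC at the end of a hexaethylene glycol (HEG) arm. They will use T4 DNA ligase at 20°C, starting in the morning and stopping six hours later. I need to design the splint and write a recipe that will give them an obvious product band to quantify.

Most people would fill the stretch opposite the arm with a run of adenines and reach for the supplied buffer. That could leave the class staring at almost no product. Six adenines across from HEG give something like 10 to 40 times less than six thymidines. The likely explanation is that the adenines stay stacked, so the tethered dC cannot reach the junction, while thymidines loop out of the way.

Could I avoid the choice? Leaving out the spacer gives little product in six hours, and putting HEG in the splint roughly halves the yield. Six thymidines do well given 20 hours, but the class doesn't have that long. Two thymidines suit both the junction and the timetable.

First, I will order the splint with two unpaired thymidines opposite the arm. I will also order a version with a mismatch facing the dC, so the students can see whether joining depends on pairing.

Second, I will make our own buffer, with final ATP no higher than 33 µM. The usual 1 mM costs yield and leaves adenylated intermediate.

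Third, each tube will get 3.3 µM phosphorylated substrate and 1.25 equivalents each of splint and acceptor, about 4.1 µM apiece. Ligase goes in at 4 µM, just above the substrate concentration.

Fourth, the students will hold both tubes at 20°C and stop samples at the start, at two hours and at six hours.

Fifth, they will run a denaturing gel and quantify substrate, product and adenylate. I must warn them that the band about one nucleotide above substrate is the adenylate, or someone will count it as joined. Their yield will be product divided by the total of the three.

I am going with two thymidines and low ATP, and the handout will tell them to expect about 90% at six hours.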